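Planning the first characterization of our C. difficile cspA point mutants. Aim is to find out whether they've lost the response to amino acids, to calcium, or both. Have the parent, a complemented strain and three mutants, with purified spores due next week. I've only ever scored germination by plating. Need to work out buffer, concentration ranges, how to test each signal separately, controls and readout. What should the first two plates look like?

I'd use plate one to find working concentrations with the parent and complement, and plate two to compare all five strains. The readout will be OD600 loss, since plating on rich medium supplies both signals and can hide slow germination. Both plates get 50 mM HEPES, 100 mM NaCl, pH 7.5, avoiding phosphate because it precipitates calcium. Use water-washed spores, over 95% phase bright, at OD600 about 0.5 in 200 µL, reading every 2 minutes for 2 hours at 37 °C. Germination works in air.

On plate one, each strain gets duplicate series of glycine (0.1, 0.3, 1, 3, 10, 30 and 100 mM) and CaCl2 (0.1, 0.3, 1, 3, 10, 30 and 60 mM), each with 10 mM taurocholate. That takes 56 wells. The rest cover buffer only, taurocholate only, each co-germinant without taurocholate, taurocholate with both, and spore-free blanks to catch precipitation. Taurocholate goes in last, just before reading.

Plate two gets eight conditions in duplicate for each strain, making 80 wells plus blanks. These are buffer only, taurocholate only, and taurocholate with half-maximal glycine, saturating glycine, half-maximal calcium, saturating calcium, both at saturation, or 100 mM L-alanine. The taurocholate-only wells matter because a mutant could have become independent of co-germinants.

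Normalize to starting OD, compare maximum rates and final drops, and confirm endpoints by phase contrast. Full germination should lower OD by roughly 40 to 50%. A response only at high doses means reduced sensitivity.

Run the amino acid wells as "no added calcium", without EGTA or resin treatment. Germination appears to need low-micromolar calcium separately from the calcium signal, so depletion could silence even the parent. These wells will still contain calcium released by the spores, so check any interesting differences by microscopy at low spore density. For a cleaner separation later, put the alleles in a ∆dpaAB background, which lacks calcium dipicolinate, and repeat the glycine titration, as those spores need more.

If a mutant responds to nothing, blot for CspC, CspA and SleC before calling it a sensing defect, because CspA is needed to get CspC into spores. Conclusions will need three independent spore preparations, so start the next ones now.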